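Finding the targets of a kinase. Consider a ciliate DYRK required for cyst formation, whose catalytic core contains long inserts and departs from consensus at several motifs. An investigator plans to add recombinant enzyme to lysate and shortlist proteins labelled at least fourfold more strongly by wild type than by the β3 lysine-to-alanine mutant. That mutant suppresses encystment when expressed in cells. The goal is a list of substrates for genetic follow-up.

This screen could miss every true target. A divergent DYRK lacking the lysine may stay half active despite being dominant negative, limiting the expected contrast to about twofold. The frequency of this behaviour is unknown, so check before screening. Compare equal amounts of lysine, activation-loop and catalytic-aspartate mutants with wild type in replicated, linear reactions on a generic substrate. Subtract the mock-purification signal from each, then divide by the corrected wild-type value. Screen against a stable mutant that scores near zero, whether or not it affects encystment.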